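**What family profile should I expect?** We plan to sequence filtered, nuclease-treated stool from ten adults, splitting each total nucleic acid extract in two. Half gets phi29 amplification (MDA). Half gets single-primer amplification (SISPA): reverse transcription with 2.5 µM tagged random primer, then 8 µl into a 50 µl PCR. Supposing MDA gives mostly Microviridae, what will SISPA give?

**Best answer.** People will warn you about variation between donors, but splitting each extract takes care of that.

I'd look instead at whether your two methods differ where it matters. Procedures with a common weak point return the same answer, right or wrong. In heterozygous knock-in mice, Southern blots and sequencing can both miss an extra normal gene copy, because the other chromosome supplies normal sequence anyway.

Both your workflows begin with random priming. MDA favours small single-stranded circles such as Microviridae. SISPA may favour them too, since reverse transcriptase copies DNA, and single strands accept primers while duplexes stay closed. You could mistake two inflated shares for confirmation.

Expect about as much Microviridae with SISPA, or somewhat more. It recovers them without a second-strand step, possibly because leftover primer supplies the second tag. You carry over up to 2.5 × 8/50 = 0.4 µM, a normal working concentration. Dropping phi29 therefore neither reliably lowers their share nor tests it. Labs report mixed results, so check yours by adding known amounts of single- and double-stranded DNA before splitting, and comparing their read ratio with the input ratio.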